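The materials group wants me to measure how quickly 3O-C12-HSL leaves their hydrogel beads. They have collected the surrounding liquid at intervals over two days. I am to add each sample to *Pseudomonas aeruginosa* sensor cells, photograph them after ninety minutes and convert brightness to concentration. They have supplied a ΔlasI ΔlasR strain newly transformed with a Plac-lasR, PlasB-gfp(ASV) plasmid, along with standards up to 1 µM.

Brightness arises when LasR binds the released signal and GFP accumulates, so a dark sample could mean missing signal, missing receptor or too little time. Plac-lasR can provide no detectable activity in this species, making loaded beads appear empty.

I will therefore use ΔlasI cells that retain chromosomal lasR. Because the cassette works for some labs and fails for others, I will test both hosts with solvent and 1 µM signal for about six hours. The supplied strain is acceptable only if it responds.

Ninety minutes is probably too short. Tagged GFP can have a half-life near six hours here, so it builds slowly and clears even more slowly. Each sample will get fresh, uninduced exponential cells, imaged for at least six hours, with the endpoint chosen from weak and strong standards.

Those standards may also stop too low. I will space them logarithmically from 1 nM to at least 10 µM, include solvent alone, confirm a plateau and add points around the midpoint. After checking growth, I will read suitably diluted bead samples against the curve's rising portion.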